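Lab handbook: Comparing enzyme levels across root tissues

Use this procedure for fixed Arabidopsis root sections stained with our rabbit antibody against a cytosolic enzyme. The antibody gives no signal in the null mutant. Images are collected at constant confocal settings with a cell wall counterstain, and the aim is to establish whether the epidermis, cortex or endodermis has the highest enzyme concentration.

1. Co-stain several plants with another host's antibody against a different epitope. Even specific antibodies can misrank tissues, possibly through uneven epitope masking, and how often is unknown.
2. Outline cells by their walls to avoid favoring bright ones, and record both background-subtracted means, A and B.
3. For clearly positive cells, compute d = log2(A/median A) − log2(B/median B), using field medians to cancel overall brightness. Tissues one unit apart show twofold disagreement.
4. Accept differences that share a direction and greatly exceed the disagreement. Otherwise report only labeling intensity, since either antibody could be wrong.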